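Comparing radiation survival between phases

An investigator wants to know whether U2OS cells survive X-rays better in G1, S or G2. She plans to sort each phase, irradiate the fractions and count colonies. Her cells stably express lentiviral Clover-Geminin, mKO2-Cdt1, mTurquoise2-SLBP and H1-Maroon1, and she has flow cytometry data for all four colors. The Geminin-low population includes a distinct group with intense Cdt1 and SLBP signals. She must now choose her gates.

Most people would first take the intense group as the cleanest G1 sample. Such cells, however, are often quiescent or senescent. Many would form no colony even without irradiation. Correcting for plating efficiency does not rescue the comparison, because those that do grow need not respond like cycling G1 cells.

Instead, display Geminin against SLBP, color the events by Cdt1, and take G1 from the cycling trajectory, where Geminin is low, SLBP moderate and Cdt1 modest. Set the upper boundary with a stained parallel culture, excluding the region with low Ki67, high p21 and enlarged nuclei. Verify all three fractions by DNA content, and plate unirradiated controls for each.

The line should also be rebuilt before the survival experiment. Stable H1-Maroon1 can hinder U2OS proliferation, on which colony formation depends, and none of these gates requires it. Remove it from the SLBP plasmid by EcoRI digestion and religation, verify the junction, and add a separate resistance marker to each vector before packaging. This precaution rests on sparse evidence, so compare both lines' growth with that of unmodified cells.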